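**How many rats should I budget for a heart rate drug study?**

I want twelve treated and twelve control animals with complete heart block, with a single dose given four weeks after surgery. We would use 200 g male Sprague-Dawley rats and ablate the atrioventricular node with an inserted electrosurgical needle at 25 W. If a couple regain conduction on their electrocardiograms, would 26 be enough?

Probably not, because you have allowed nothing for deaths. An inserted needle at that power often sticks in these rats and produces fatal bleeding, so settle the surgery before the budget.

Use a 0.8 mm wire polished to a blunt end. Hold it against the surface between the aortic root and the fat pad next to it, sparing the aorta, and run coagulation mode at 25 W for 3 seconds. The majority are still blocked four weeks on, though around 10% die.

Other labs' outcomes vary, including success with needles, so obtain your own figures from a small approved pilot. Log bleeding deaths and calculate p, the fraction of all operated rats alive and blocked at week four. Budget 24/p, plus a margin because small pilots are imprecise.

**Comment:** Why do they bleed? Would your answer change if the explanation were wrong?

**Reply:** The likeliest explanation is that the stuck needle rips muscle as it comes out, but that is an inference. The surface tip gives lasting block in these rats whatever the mechanism, whereas simply lowering needle power is unproven. Pilot the blunt tip and size your order from its yield.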